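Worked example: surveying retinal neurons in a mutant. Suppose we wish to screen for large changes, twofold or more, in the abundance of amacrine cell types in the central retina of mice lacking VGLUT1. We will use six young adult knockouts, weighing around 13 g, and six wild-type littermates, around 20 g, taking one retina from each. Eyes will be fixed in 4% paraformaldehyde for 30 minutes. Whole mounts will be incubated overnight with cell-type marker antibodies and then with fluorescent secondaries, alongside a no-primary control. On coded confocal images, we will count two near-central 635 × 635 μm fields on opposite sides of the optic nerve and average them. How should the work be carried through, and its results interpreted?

Counting labelled cell bodies in a fixed field measures density, which depends on both cell number and the area over which the cells are spread. Each field here covers about 0.40 mm².

Because the knockouts are lighter, we should ask whether a smaller retina could crowd a normal population enough to mimic a hit. A twofold increase would require half the retinal area. Even if the eye shrank in proportion to the body, area would fall only to (13/20)^(2/3), or roughly 75% of normal, raising density by about a third. Eye size is usually much less affected than body weight, so the real effect should be smaller still. It cannot create a twofold change.

We therefore proceed as planned. Process littermates in parallel, confirm that the no-primary control lacks cell-like labelling, and place fields at matched distances from the optic nerve. Collect stacks through the inner nuclear and ganglion cell layers to include displaced amacrine cells. Count the coded images with consistent boundary rules, average the two fields and convert to cells per mm², giving six values per genotype.

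For each marker, report the knockout to wild-type ratio with its confidence interval. A well-supported ratio of 2 or more, or 0.5 or less, identifies a large change in the central abundance of cells expressing that marker. A ratio near 1, with an interval excluding both limits, rules out a change of the size sought.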